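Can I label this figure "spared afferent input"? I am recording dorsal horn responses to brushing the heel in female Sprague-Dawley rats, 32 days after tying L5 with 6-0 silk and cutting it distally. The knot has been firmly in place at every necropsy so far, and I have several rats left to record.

Best answer: Not yet. L5 can regrow around a perfectly good knot and reach the heel by four weeks. Check the ventral side under a microscope, as the bridge may be translucent.

In your remaining rats, record, free the stump, cut it and all regrowth at the original site, and record again. Finally, confirm that sciatic stimulation no longer activates the L5 dorsal root. Only those post-cut responses earn your label, though cutting may itself alter spinal excitability. Describe the existing recordings as potentially including both spared and regenerated input.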